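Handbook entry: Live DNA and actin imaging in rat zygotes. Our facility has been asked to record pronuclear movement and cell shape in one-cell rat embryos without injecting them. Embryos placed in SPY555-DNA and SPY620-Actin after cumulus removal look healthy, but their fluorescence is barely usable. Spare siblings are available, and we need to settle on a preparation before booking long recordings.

Test zona pellucida removal first. It reportedly makes mouse zygotes much brighter with these dyes, small as they are. That evidence is qualitative, comes from one laboratory and does not establish a benefit in rats.

1. Keep half the siblings intact, because you need a reference.
2. Treat the rest with acid Tyrode's only until the zona dissolves, then wash immediately and gently to limit injury.
3. Stain both groups for 1.5 hours in rat embryo medium with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, borrowing the mouse values. Use a humidified incubator and omit oil, which reportedly makes staining less consistent.
4. Mount with each dye at 1:1,500, then add oil to prevent evaporation.
5. Image at identical, unsaturated settings chosen on the brighter group. Divide zona-free by intact intensity after background subtraction to obtain each channel's gain.
6. Follow cleavage against unstained embryos of both preparations, since acid can harm them independently of dye.
7. Adopt removal only if signal improves and division stays normal. Then set exposures on zona-free embryos, because earlier settings may overexpose them.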